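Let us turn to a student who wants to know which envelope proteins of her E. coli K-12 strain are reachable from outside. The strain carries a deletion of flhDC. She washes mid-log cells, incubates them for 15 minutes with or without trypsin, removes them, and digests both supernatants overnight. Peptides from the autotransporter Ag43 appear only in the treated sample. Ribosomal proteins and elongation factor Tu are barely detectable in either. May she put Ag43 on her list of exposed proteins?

Ask first when this comparison misleads us. It does so when cells export a soluble protein and protease treatment changes how much is released or recovered. In flagellated bacteria, FlgM can appear with trypsin and be missing from a fully digested control. Simple subtraction then awards it a surface location that it has not earned.

Now look at her genotype. FlhDC is the master activator of the flagellar genes. Without it, she has no flagellar export apparatus, so that route to a false assignment is closed. Her candidate is also a known outer membrane autotransporter whose passenger domain stays associated with the cell exterior.

She can therefore use the ordinary reading. She compares the two samples, confirms that the lysis markers are low in both, and maps the Ag43 peptides to see that they come from the passenger domain. Once that holds across biological replicates, she lists Ag43 as accessible to trypsin on intact cells. She has no reason to add experiments on flagellar secretion. The answer is yes.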